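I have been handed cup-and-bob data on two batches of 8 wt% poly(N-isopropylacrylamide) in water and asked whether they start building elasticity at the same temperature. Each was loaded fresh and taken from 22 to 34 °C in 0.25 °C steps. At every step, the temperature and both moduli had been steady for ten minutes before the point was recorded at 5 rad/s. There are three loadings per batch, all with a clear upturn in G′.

Can I take the temperature axis at face value? On a fast continuous ramp, I couldn't. A sensor in a heavy bob may warm later than the liquid, making a transition read too low. That explanation is untested and laboratories see different trends, so anyone using ramps should check the direction at several rates and keep the slow range where the onset stays put.

These points, though, were recorded after ten steady minutes. The lag error is roughly the heating rate times the difference in lag times, and here the heating rate was zero. Liquid and sensor had both settled, so I need no extra runs.

I'll plot log G′ against recorded temperature for each loading, fit the baseline and the early rise, and take their intersection. Then I'll compare the batch means against the scatter among loadings, bearing in mind the 0.25 °C spacing. I'll label the values pre-gel onsets, since these chains can associate before the solution gels or clouds. That onset is just what I was asked to compare.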